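How often does a mutant have only the defect on its label? I've been reading about protein tails that bind 14-3-3. Shortening one by a residue weakens binding moderately, but also reduces addition of the phosphate on which binding depends. Cells report the combined loss, which gets mistaken for a huge change in affinity.

Then there's Legionella without its export adaptor IcmS. As growth stops, it destroys DotL, part of the secretion apparatus itself, and proteins look adaptor-dependent when they aren't. The mechanisms differ, but in both an unplanned loss gets charged to the planned one.

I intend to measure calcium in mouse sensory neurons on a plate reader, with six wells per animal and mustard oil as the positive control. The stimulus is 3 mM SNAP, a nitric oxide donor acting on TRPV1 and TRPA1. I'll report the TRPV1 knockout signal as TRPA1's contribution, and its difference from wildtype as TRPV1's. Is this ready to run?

My subtraction treats the mutant as having a single defect, so anything that fails along with it lands in the wrong column. If TRPA1 falters, as phosphorylation and DotL do, I'll undervalue it and overvalue TRPV1. I know of no early harvest that would avoid this, so I need to inhibit TRPV1 in normal cells.

It isn't ready, then. In single-cell imaging, lack of TRPV1 can practically abolish TRPA1's SNAP responses, though acute inhibition largely preserves them and mustard oil remains effective. That's thinly documented, and labs get different answers with different agonists, so I'll check on one plate first.

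It will compare knockouts with wildtype wells, with and without the TRPV1 blocker BCTC at 1 µM, added three minutes early. I'll image matching coverslips, since well averages blend amplitude with responder number. Some knockout wells will get ten minutes of 100 µM forskolin and 50 µM m-3M3FBS, to see whether sensitization recovers anything. If untreated knockouts fall well below blocked wildtype cells, I'll estimate TRPV1's direct share from blockade.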